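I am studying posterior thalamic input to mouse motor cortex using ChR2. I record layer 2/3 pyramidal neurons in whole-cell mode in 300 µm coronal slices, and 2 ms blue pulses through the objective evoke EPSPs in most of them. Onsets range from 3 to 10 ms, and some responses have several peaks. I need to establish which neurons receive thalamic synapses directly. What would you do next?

Use the standard sequence of tetrodotoxin (TTX) followed by 4-aminopyridine (4-AP). That recipe needs rethinking in a living animal, where strong light through a craniotomy lets direct EPSPs persist in topical TTX alone and 4-AP becomes an unnecessary convulsant. You are recording in slices. There, bath drugs reach the tissue readily, TTX normally abolishes evoked release, and 4-AP is needed to recover it.

1. Obtain a stable recording and collect 10 to 20 baseline sweeps, leaving enough time between flashes for responses to recover. Note amplitude, onset, light power and access resistance.
2. Perfuse 1 µM TTX for about five to ten minutes. Confirm that current steps no longer produce action potentials. The light response should disappear, which at this stage says nothing about whether it was direct.
3. Keep TTX in the bath and add 100 µM 4-AP. Blocking potassium channels helps ChR2 depolarize the terminals enough to release transmitter, while intervening neurons remain unable to spike.
4. Allow a similar wash-in period and repeat the flashes. Count a cell as connected if a reproducible, time-locked EPSP returns above the noise. Otherwise, report no detectable direct input. Recovered responses often start later and differ in size, so do not treat them as measures of normal synaptic strength.
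5. In a subset, add 10 µM NBQX and 50 µM AP5 to confirm that the recovered response is glutamatergic.
6. Verify the injection site and check that the cortex contains labeled axons without labeled cell bodies.
7. Take a fresh slice for each new drug-free baseline, because washout can be slow and incomplete.

Latency and multiple peaks are useful hints, but base your classification on recovery in the two drugs. If nothing recovers in any cell, check expression, light delivery and the 4-AP stock before concluding that the pathway is absent.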